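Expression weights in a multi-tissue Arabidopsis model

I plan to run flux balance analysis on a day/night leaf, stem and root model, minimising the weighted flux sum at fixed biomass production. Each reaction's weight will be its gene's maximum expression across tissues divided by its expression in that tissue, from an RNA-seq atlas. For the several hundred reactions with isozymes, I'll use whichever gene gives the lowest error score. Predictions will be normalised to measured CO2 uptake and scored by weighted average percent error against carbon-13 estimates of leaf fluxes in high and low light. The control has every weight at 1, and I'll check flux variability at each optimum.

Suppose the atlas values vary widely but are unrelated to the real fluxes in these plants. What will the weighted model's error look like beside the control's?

I start with what uninformative weights would do alone. They would redirect flux among alternative routes, while stoichiometry, fixed biomass and normalisation to CO2 uptake would hold much of carbon assimilation in place. A random set could land closer to the measurements by luck, especially if the control is poor, but it could also land further away. I see no dependable large gain from unequal weights alone.

These weights will not stay random, though, because each isozyme is chosen by the error score, which uses the same carbon-13 fluxes that judge the model. Several hundred reactions with at least two options each give upwards of 2 to the power of 200 combinations, against probably a few dozen measured fluxes per light condition, many of them stoichiometrically linked. Even if only a tenth of those choices affect the scored fluxes, I have tens of adjustable settings, comparable to the number of independent measurements. The control has none.

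Are those settings strong enough to matter? Widely varying expression could easily make isozyme weights differ severalfold or tenfold, while competing routes often differ in cost by much less. A single choice can therefore switch a pathway, and my search keeps the switches that help. Correcting just a few large fluxes could remove much of a weighted error. The gain stops only when the remaining errors are fixed by the network or lie beyond the available weights. Flux variability will not expose this, since a fitted optimum can be perfectly narrow.

I expect the weighted model to have lower error than the control, possibly much lower, even though the atlas carries no information. To test expression itself, I would fix the isozyme rule without consulting the fluxes, for example by summing isozyme expression. I would also run many shuffled atlases through the identical procedure, including any isozyme selection. Under this supposition, the real atlas should score about as well as the shuffled ones.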